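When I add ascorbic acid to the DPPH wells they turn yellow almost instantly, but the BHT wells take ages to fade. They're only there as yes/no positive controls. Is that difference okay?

Yes, that's exactly how they should behave. Ascorbic acid reduces DPPH within seconds to a minute or so, whereas BHT is sterically hindered and can take hours to finish. For a yes/no control, BHT only needs to be clearly paler than DPPH with solvent alone when you read the plate. It doesn't have to turn fully yellow.

A few habits will keep the call easy:

- Read every plate after the same interval, usually 30 minutes in the dark at room temperature. Keep it covered, because methanol and ethanol evaporate quickly, especially from the edge wells.
- If the BHT change is too faint to call, use more or allow 60 minutes for the whole plate. Around 1 mM BHT in the well should give obvious fading with 100 µM DPPH.
- Make the ascorbic acid fresh on the day, as it oxidises in solution, and dissolve BHT in methanol or ethanol, as it is practically insoluble in water.

Ascorbic acid alone is enough to show that the reagent works, and Trolox is a good alternative if you'd like a fast control with a more stable stock. BHT is useful for showing that you've waited long enough to catch slow antioxidants, so let those wells fade before you score any sample as negative.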